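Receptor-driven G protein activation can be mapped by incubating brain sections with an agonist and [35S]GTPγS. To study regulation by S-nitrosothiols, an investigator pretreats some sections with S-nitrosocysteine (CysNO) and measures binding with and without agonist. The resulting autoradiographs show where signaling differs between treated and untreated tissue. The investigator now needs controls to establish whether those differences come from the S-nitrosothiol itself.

The customary control is donor left to decay, but its flaw is that the remaining mixture may be active. CysNO kept for two days in light and air can nearly abolish receptor-stimulated binding, whereas fresh CysNO enhances muscarinic responses. Fading shows only that the donor is gone.

Treat aged stock as a separate condition. Compare it with untreated and pH-matched vehicle sections across several receptors, including adenosine A1, which fresh donor barely affects. Measure basal binding in every condition, then calculate percent of control as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). If all responses disappear, reject that stock as a control.

Establish specificity with fresh reagents. Adding 1 mM dithiothreitol during labeling should remove the effect of fresh CysNO. Fresh S-nitrosoglutathione should reproduce the effect, while nitroprusside and 8-bromo-cGMP should not. This pattern supports S-nitrosylation without excluding S-thiolation.

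Evidence on aged stock is qualitative and covers one donor and one aging condition. A spent solution remains usable if you demonstrate that it is inactive in your assay.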